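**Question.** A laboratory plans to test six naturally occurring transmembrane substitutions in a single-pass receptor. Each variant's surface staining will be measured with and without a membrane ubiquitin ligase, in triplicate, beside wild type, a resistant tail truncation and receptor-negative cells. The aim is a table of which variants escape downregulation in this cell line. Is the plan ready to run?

**Model answer.** Unequal expression is the obvious concern, but each variant is measured against its own ligase-free baseline.

More subtly, the plan scores lost function after small changes, which can create an obstruction without removing anything essential. In infected mice, for instance, losing one T cell subset can be deadlier than losing both, for unknown reasons. Here a substitution might interfere from a helix whose native sequence the ligase never needed.

That misleads only when resistance is taken as evidence that the original residue is required. This table asks which variants escape, and a variant that escapes through interference belongs in it just as much as one that loses a contact. Replacing the whole helix could not change a single entry. Run the plan as written, and report which substitutions are incompatible with downregulation.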